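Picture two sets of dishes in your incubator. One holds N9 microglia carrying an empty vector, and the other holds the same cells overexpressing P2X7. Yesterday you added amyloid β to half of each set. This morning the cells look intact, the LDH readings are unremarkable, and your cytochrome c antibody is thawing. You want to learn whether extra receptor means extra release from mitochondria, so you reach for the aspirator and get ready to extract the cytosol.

Put the aspirator down, because part of your answer may be in that medium. These cells appear to ship released cytochrome c out in microvesicles, and P2X7 seems to govern how much goes aboard. Think of the cytosol as a sink with an open drain. Your overexpressing cells may have the faster tap and still show the lower water level. LDH will not warn you, since budding leaves the membrane sealed.

So ask how much the mitochondria lost. Normalize their cytochrome c to an unchanging marker, such as COX IV, and call that m. For each line, work out 100 × (1 − m_treated/m_untreated). Subtract one percentage from the other, and get a confidence interval from independent experiments.

The export idea rests on sparse evidence, so test it. Recover floating cells at 800 × g, add them to your harvest, and bring down vesicles at 10,000 × g. Blot those for cytochrome c and mitochondrial markers. If the gains in cytosol and vesicles cannot cover what the mitochondria lost, claim only net depletion.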